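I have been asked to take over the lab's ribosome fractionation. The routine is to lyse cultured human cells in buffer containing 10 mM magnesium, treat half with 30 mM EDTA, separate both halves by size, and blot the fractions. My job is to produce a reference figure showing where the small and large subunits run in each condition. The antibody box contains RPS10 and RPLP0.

What will actually identify a subunit here? An antibody only reports where its own protein went, and taking away magnesium relaxes rRNA enough for some proteins to fall off. RPS10 should serve in the untreated half, but this EDTA dose appears to strip it almost entirely. Labeling its band "40S" could put my label on released protein. RPLP0 comes off in part, so it could give me two positions.

I therefore need RNA as well as protein from every fraction, and I will draw the labels from 18S, 28S and absorbance, separately for each half. Loosened subunits sediment more slowly and leave a sizing column slightly earlier.

I will keep the gradient top or late column fractions and blot the whole series beside input. If polysomes and 80S have collapsed, rRNA is intact and the light RPS10 is full length, I can read that as release.

Support for the RPS10 behavior is limited and qualitative, so my own blots must confirm it. Any replacement marker has to track 18S in our buffer first.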